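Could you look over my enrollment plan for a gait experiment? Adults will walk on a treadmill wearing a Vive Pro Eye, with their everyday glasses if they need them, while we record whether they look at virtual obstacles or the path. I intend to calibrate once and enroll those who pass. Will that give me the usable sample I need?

Enrolling by calibration alone can reject trackable people and accept poor recordings. Informal experience shows glasses tend to fold this headset's rubber flaps across its illuminators, even when the scene looks fine. Warm it to reduce fog and lower the flaps, and calibration generally succeeds. Check both and retry before turning anyone away.

Calibrated glasses wearers still track less accurately and precisely. That is known for seated, central viewing, so measure errors on known targets while your participants walk, including downward gaze. Do this every session, and enroll those whose errors separate obstacle from path.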